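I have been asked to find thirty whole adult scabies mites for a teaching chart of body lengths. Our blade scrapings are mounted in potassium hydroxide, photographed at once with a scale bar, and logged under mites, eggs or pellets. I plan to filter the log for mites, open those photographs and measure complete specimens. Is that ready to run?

Old mounts dry out, but that is no concern when I am measuring pictures taken fresh.

What gives me pause is using a log that knows only a few forms of its subject. Such a detector gives low totals when the subject also comes in other forms, much as an antibody can understate oxidation of the enzyme PTEN by missing one oxidized version, probably through a masked binding site. With scabies, slides holding only chopped mites or hatched shells can be logged as negative, and that may well happen here.

But it could only hurt me if I needed those slides. I am calculating no positivity rate, and a loose leg or empty shell has no body length to measure. Fragment categories matter for counting positive scrapings, and would add nothing eligible to this chart. I will filter the log as planned and measure my thirty.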